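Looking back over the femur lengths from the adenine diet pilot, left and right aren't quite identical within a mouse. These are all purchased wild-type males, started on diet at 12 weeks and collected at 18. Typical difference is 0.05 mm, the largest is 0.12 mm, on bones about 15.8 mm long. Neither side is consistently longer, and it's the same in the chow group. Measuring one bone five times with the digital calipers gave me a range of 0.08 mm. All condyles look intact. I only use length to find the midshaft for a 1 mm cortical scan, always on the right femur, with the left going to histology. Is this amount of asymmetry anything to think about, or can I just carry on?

You can carry on. Your typical difference of 0.05 mm is about 0.3% of femur length and is smaller than the 0.08 mm range you got by measuring one bone repeatedly. Even 0.12 mm is unremarkable, because each comparison combines the error of two measurements with a little normal biological asymmetry. With no consistent side, intact condyles and the same pattern on chow, nothing suggests a diet effect or dissection damage.

It also makes no practical difference to the scan. A length error of 0.12 mm would move the midpoint by only 0.06 mm, and cortical geometry changes very little over that distance within a 1 mm midshaft region. Keep centering each scan on half the length of that right femur, using the same landmarks, and send the left to histology as planned.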